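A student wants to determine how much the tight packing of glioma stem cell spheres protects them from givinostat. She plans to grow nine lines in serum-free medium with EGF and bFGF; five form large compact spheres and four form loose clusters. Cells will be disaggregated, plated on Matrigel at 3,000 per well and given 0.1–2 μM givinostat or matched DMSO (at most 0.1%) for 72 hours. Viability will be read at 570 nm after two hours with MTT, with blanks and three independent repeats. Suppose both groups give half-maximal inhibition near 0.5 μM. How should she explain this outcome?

Tight packing could protect a sphere by slowing drug penetration and by maintaining a hypoxic, slowly dividing core with extensive cell contacts. All of these depend on the sphere being intact. Once disaggregated and plated on Matrigel, cells attach as a thin layer and are directly exposed to the medium.

Does that matter if every line is treated alike? Here it does, because it removes the very feature she wants to compare. During the 72 hours of treatment, neither group is tightly packed.

She should explain the shared value of about 0.5 μM as showing that the two groups have similar sensitivity to givinostat when grown as adherent cells. It does not show that packing gives no protection, and the compact spheres could still be more resistant when intact.

To measure that protection, she should treat intact, size-matched spheres alongside dissociated cells from the same lines, using an ATP assay with thorough lysis because MTT penetrates spheres unevenly. She can then compare the shift in half-maximal concentration between compact and loose lines.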